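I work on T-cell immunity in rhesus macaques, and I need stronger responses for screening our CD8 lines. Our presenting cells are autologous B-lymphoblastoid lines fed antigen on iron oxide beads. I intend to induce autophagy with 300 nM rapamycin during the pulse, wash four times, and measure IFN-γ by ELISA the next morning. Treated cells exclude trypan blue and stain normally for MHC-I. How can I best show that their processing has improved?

Add a minimal-peptide arm under both rapamycin and vehicle for every animal's line, titrated to match the bead response below saturation. Peptide skips processing, so it reveals what else the drug does to your coculture.

Budget for a weaker signal. Rapamycin can leave B-cell lines eliciting less IFN-γ with either antigen, however thorough the washes and however healthy the cells appear. That expectation rests on limited human work, so run a macaque pilot first.

In each run, take R = drug response / vehicle response, then test D = ln(R for beads) − ln(R for peptide) across runs. Assuming suppression scales both arms alike, parallel drops give no evidence of altered processing. Allow about 8(s/d)² + 2 independent runs for 80% power at two-sided α = 0.05, where d is the D you seek and s is its standard deviation.

To look for carryover, put supernatant from washed, treated cells on T cells with untreated, peptide-loaded presenters. Finally, measure labelled-bead uptake and MHC-I, and confirm with another perturbation. Claim better processing only for a positive D that uptake does not account for.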